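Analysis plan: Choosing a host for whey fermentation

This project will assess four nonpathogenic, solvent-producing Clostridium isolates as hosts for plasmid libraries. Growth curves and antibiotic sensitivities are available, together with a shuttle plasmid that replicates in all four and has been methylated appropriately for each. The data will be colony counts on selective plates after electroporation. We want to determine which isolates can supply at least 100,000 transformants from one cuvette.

Harvest density will be the primary factor, because testing only at the conventional OD600 of 0.8–1.0 could eliminate a useful host. For C. acetobutylicum, a procedure based on harvesting at 0.2–0.25 can be over a thousand times more productive. That benefit has narrow support, has not appeared consistently in other laboratories and cannot be assigned to density alone, so we will check it in each isolate.

Independent cultures will be collected at OD600 0.2–0.25, 0.5 and 1.0, with about five times more volume for the earliest harvest than for the latest. All will be washed twice in ice-cold anaerobic buffer and adjusted to the same final cell concentration. DNA amount, pulse settings and DMSO at 10% will be constant. Recovery will be fixed at four hours, since extra time for division would mimic better uptake.

Efficiency will be calculated from tenfold dilutions as colonies / (µg DNA × fraction of the entire transformation plated). Each isolate will be judged by its yield per cuvette at its best density, confirmed with a new batch.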